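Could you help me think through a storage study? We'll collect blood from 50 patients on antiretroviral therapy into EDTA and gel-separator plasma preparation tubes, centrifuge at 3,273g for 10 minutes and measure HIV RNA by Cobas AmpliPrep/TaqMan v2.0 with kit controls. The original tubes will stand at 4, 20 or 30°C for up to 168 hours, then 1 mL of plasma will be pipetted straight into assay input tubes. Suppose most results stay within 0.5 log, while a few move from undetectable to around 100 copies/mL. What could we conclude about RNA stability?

Let's sketch what sits in each tube during storage. In the EDTA tube, plasma rests directly on the cells. In the gel tube, most cells are below the barrier, but some remain on or above it. In treated patients, those cells can carry proviral DNA and HIV RNA even when plasma virus is undetectable. This assay extracts total nucleic acid and can amplify both, and we are pipetting without another spin.

How much carryover would we need? Roughly a hundred target copies in our millilitre would do, which a modest number of infected cells could supply. That is invisible against 10,000 copies/mL but decisive in a suppressed patient, and kit controls would not reveal it.

We should also consider sampling noise. It readily moves results between undetectable and about 20–40 copies/mL, but repeated jumps to 100 are harder to explain that way. Degradation would push results down. Cellular material is therefore our likeliest explanation, and it could also mask some RNA loss at low viral loads.

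So we can conclude that clearly viraemic samples staying within 0.5 log are acceptably stable under the conditions tested. We cannot extend that to suppressed samples, or read their rises as RNA instability or viral rebound. We should transfer the stored plasma, spin it again and test the supernatant beside an unspun aliquot, with promptly separated plasma as the baseline. I expect most rises to disappear. Any that persist could reflect nucleic acid released from cells, which would call for removing the plasma before storage.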